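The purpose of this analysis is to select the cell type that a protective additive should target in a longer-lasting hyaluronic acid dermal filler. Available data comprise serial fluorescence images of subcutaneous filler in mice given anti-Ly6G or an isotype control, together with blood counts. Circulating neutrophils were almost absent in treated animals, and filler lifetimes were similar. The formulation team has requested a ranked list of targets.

Neutrophils will remain candidates, because the few that escape depletion may produce enough oxidant to degrade filler normally. Ranking will await two tests. We will compare baseline-normalized signal loss in gp91phox-deficient mice, which lack the phagocyte oxidative burst, with sex- and background-matched controls. We will also count implant cells after irradiation and stem cell transplantation, both during any plateau and at degradation onset. If oxidase loss blocks breakdown and neutrophil return accompanies its resumption, neutrophils will rank first. That ranking will be provisional, since neither test excludes macrophages.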